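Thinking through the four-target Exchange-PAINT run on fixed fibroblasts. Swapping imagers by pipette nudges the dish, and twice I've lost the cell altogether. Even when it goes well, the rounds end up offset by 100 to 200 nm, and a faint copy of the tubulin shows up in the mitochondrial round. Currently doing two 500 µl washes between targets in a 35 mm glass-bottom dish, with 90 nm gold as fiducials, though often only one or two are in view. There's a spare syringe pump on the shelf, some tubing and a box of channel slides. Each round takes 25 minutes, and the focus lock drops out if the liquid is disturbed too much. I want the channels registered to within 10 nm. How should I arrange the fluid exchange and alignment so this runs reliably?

I'd move to the channel slides, provided they have coverslip bottoms suitable for TIRF, and put the pump on the outlet, withdrawing from an open inlet reservoir. I'd clamp the slide, tape slack tubing to the stage, and add solutions without touching the reservoir or letting it empty. Degassed, room temperature buffers help prevent bubbles.

Starting at 200 µl/min, I'd wash with 1 to 2 ml, draw in at least five channel volumes of imager, then stop and wait two minutes. The tubulin ghost is probably leftover imager, so I'll record 200 frames after each wash and continue only once blinking has gone. If it returns with the mitochondrial imager, that suggests cross-reactivity, which a tubulin-only sample would confirm. Imaging tubulin last also limits carryover.

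The offsets are ordinary drift, but 10 nm needs more gold, ideally five to ten particles per field. I'd settle it for ten minutes in PBS, rinse, and repeat as needed. Then I'd drift-correct each round, align to the first using unsaturated, stationary particles, and leave one out to measure the error.

Before using good cells, I'll rehearse with buffer and slow the flow if the focus lock drops. If the cells dislike the channels, the fallback is a clamped dish with fixed inlet and suction lines.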